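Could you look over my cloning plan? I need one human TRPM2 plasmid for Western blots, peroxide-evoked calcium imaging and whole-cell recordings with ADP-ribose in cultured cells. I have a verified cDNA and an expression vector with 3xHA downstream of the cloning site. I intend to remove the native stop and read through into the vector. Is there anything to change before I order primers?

Change the reverse primer so that it encodes one in-frame HA copy and then an immediate stop, ahead of the cloning site. Sequence the clone to confirm that the vector's repeats stay untranslated. Reading through all three would almost erase the peroxide response and sharply cut ADP-ribose currents, yet the channel would still reach the surface and look normal on blots. A single copy recovers most function. Complete equivalence to wild type is unproven, so test both stimuli against untagged and mock-transfected cells before relying on the plasmid.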